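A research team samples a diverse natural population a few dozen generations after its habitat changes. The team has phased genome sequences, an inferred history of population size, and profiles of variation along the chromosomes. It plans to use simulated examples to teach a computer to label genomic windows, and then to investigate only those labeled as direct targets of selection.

Include unfinished sweeps and their linked counterparts among the training classes.

**1. What goes wrong if training includes only finished sweeps?**

Most partial hard sweeps are labeled linked and few are labeled soft, so the team would overlook even perfectly centered targets. Their single common haplotype amid varied ones probably imitates the region beside a fixed allele.

**2. How should the training set be built?**

Extend hard, soft, hard-linked, soft-linked, and neutral with partial hard, partial soft, and two matching linked classes. Simulate around 2,000 of each with the population's history, missingness, and polarization errors. Stop partial sweeps at frequencies spanning 0.20 to 0.99. Across 11 subwindows, center direct targets and scatter linked ones among the flanks. Train a convolutional network on normalized diversity, frequency-spectrum, linkage, and haplotype-score profiles.

**3. What should improve, and how can you verify it?**

Most partial hard sweeps should now be found, with the original classes largely unaffected, although about half of partial soft sweeps may still be mislabeled. The evidence is not unanimous, so check both models on withheld simulations, scoring every sweep type and position separately.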